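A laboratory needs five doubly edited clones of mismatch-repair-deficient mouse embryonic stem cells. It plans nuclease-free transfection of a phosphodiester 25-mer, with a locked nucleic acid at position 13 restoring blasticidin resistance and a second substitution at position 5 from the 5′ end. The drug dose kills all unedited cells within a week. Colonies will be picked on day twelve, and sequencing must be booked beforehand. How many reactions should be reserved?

Unedited survivors might seem the main threat to the count, but the chosen dose eliminates them.

The real uncertainty is that the drug certifies just one of two changes carried on the same strand. If cells take in only a short piece of a donor, changes outside that piece are dropped at no cost to survival. The screening effort then depends on how often the two remain joined.

Here as few as eight nucleotides may reach the genome, and the 5′ arm is probably clipped off by an endonuclease after annealing. Only about a tenth of resistant colonies can be expected to retain position 5. A booking for eight or ten reactions would typically deliver one useful clone, and a 95% chance of five would take about eighty.

It is cheaper to alter the oligo. Three phosphorothioate linkages should start at the second substitution and extend towards the selected one, occupying 5–6, 6–7 and 7–8, with the rest left as phosphodiesters. Retention then approaches nine in ten. Placed between positions 8 and 11, the same block would leave about eighteen colonies to sequence, and at the 5′ terminus it would save nothing. With the adjacent block, reserve ten reactions, which suffices even if retention falls to 70%. Keep spare colonies, and use the first reads to re-estimate the rate for this locus.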